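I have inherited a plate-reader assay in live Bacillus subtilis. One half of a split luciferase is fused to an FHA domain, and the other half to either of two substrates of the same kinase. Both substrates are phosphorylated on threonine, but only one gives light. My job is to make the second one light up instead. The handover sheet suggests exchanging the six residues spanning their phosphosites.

Although I am reading light, the domain still has to choose between whole proteins inside a cell. It may grip a second surface on its partner, so the exchange could leave the bright pair bright and the dark pair dark. I'll use it as a diagnostic, confirming that both chimeras stay phosphorylated.

My main effort goes into finding that surface. I'll model the domain with each full-length phosphoprotein and compare interfaces and predicted aligned errors, since overall confidence may be similar. Any contact unique to the bright partner gets mutated in the substrate, in the domain, and in both. Dimming from either side would support it, provided phosphorylation and protein levels hold. A luminometer cannot see aggregates, so I'll also image fluorescent versions.

The bright partner might simply offer more accessible phosphothreonine. If FHA domains with different peptide preferences all favor it, I'll suspect that, after checking tag placement.

Transferring surface and motif together is unproven. I'll try it with the original threonine changed to alanine, and accept new light only if it needs the kinase and the new threonine.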